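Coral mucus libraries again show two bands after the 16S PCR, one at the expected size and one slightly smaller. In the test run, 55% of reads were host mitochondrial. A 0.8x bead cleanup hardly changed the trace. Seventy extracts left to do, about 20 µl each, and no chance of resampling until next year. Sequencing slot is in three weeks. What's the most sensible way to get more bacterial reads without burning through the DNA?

I'd gel-purify the upper band from pooled, indexed libraries, which costs no extra extract. The smaller band is very likely coral mitochondrial 12S, too close in size for beads to separate.

Try it on leftover test libraries this week, first checking that the host reads are shorter after adapter trimming. Run a lightly loaded 2 to 2.5% agarose gel slowly, cut under blue light, and check the product on a TapeStation or Bioanalyzer. A Pippin Prep is more reproducible if you can borrow one. Keep half the pool in reserve.

If that works, amplify the rest from 1 to 2 µl each, with blanks and a mock community, and freeze 10 µl of every extract untouched. Pool by the molarity of the upper band, or host-heavy samples will end up short of reads.

If separation is poor, sequence deeper. At 55% host, about 2.2 times the depth restores your bacterial target on average, though the worst samples will need more.

For samples with barely any bacterial band, a PNA clamp or blocking primer matched to your host reads is better, but delivery and validation would be tight in three weeks, and you should use it throughout for comparability. I'd change primers only as a last resort, since that costs DNA and shifts taxonomic bias.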